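Have you ever wondered what a sensible criterion throws away?

In two-photon imaging, mast cells with long fluorescence lifetimes are the brighter group in unsensitized cultures, yet much the dimmer group in living skin. Nobody knows why, but a microscopist who picks bright spots in skin can undercount them.

Similarly, water laboratories confirm Legionella pneumophila by its need for cysteine and its reaction with antibody-coated beads. Some real isolates fail both tests, again for unknown reasons. In each case, a description of familiar specimens excludes an unfamiliar class. Now consider your proposal.

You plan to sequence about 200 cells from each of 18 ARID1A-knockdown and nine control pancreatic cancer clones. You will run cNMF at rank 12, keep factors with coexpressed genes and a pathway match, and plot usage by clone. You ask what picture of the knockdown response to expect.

I expect a tidy one, possibly too tidy. Coexpression is your brightness threshold, and pathway matching your confirmation test. A real factor can fail both, probably because each cell derepresses its own assortment of genes. Not every line shows this, but if yours does, you could delete its commonest response and call those clones unaffected.

Such a factor can be an axis of variability, with high-usage cells unlike one another. Before dismissing it, shuffle each gene across cells 30 times and refit at rank 12. Ask whether its top cells are less alike, and its usage more closely tied to within-clone dispersion, than the shuffled factors allow. Confirm this at matched depth and among knockdown clones alone, then seek a positive correlation with ATAC peak entropy. When you replicate, look for those properties, even if the genes change.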